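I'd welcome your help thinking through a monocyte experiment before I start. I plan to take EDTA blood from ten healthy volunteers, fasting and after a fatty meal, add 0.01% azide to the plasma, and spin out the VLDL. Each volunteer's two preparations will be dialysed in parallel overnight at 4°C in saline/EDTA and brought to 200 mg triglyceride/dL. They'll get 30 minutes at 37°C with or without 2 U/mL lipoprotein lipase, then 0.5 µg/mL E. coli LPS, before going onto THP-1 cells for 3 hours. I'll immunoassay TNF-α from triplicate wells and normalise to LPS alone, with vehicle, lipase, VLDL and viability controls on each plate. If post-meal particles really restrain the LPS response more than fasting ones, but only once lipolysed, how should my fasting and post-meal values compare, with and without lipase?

Standard VLDL flotation assumes fasting plasma, with few chylomicrons. After a meal, chylomicrons and their remnants can float with VLDL, so matching triglyceride does not match particle number. It does approximately match lipase substrate, however, which suits this comparison. The mixture would matter for attributing an effect specifically to hepatic VLDL, but not for comparing post-meal with fasting particles.

Endotoxin carried by the preparations is another possibility, particularly after a fatty meal. Against 500 ng/mL of added LPS, even a generous rough allowance of a few ng/mL adds only about 1%, and lipoprotein-bound endotoxin is less active. Substantial contamination would appear in the VLDL-only wells.

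Finally, released fatty acids could lower TNF-α by injuring cells. That is plausible at this triglyceride concentration if albumin is scarce, but injury sufficient to explain a clear fall should register in viability controls that include lipolysed VLDL.

Under the stated hypothesis, fasting and post-meal values should be similar without lipase, though not necessarily equal to the LPS-only value of 1. With lipase, post-meal values should fall below the same volunteer's fasting values, which may also fall. The post-meal to fasting ratio should therefore be about 1 without lipase and below 1 with it.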